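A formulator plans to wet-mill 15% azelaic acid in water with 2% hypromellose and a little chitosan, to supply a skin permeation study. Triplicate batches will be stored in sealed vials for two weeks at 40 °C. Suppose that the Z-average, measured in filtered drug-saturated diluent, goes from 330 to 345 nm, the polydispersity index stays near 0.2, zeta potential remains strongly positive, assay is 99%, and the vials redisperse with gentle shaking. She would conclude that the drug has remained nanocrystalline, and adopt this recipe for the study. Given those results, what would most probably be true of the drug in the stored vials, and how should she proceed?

The numbers look stable, but I need to know whether they describe the drug. Azelaic acid dissolves in water at roughly 2 g/L at room temperature and considerably more at 40 °C. That is very soluble for a nanosuspension, and it favours rapid Ostwald ripening, with further growth when warm vials cool. Polymer and charge can prevent aggregation, but they do much less to stop molecules moving between crystals. A nearly unchanged size after two warm weeks therefore surprises me.

Could the particles have dissolved during measurement? Saturated diluent makes that a small risk. Degradation is unlikely given the assay, although dissolved drug, nanocrystals and coarse needles would all assay alike. Gentle redispersion only excludes caking.

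What else could scatter at around 340 nm? Hypromellose and chitosan can contribute colloidal aggregates, and the chitosan, protonated by the acid, would make these strongly positive. A small surviving population of drug fines could give the same reading. Meanwhile, crystals tens of microns long can settle out of the beam or be missed during sampling, leaving both the Z-average and polydispersity respectable. None of her measurements establishes how much of the drug mass is submicron.

I think it more likely than not that much of the drug is now micron-sized crystals, with light scattering reporting a minor colloidal fraction. I cannot tell from these data whether growth occurred in storage or had already begun just after milling.

She should hold off adopting the recipe and examine shaken, undiluted samples, both fresh and stored, by polarised light microscopy, including any sediment. She should also assay how much drug remains in suspension after a gentle spin that removes micron crystals, subtracting the dissolved portion. If most of the mass is submicron, she can proceed. If it has coarsened, as I expect, the permeation study needs freshly milled material verified the same way, or a reformulation.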